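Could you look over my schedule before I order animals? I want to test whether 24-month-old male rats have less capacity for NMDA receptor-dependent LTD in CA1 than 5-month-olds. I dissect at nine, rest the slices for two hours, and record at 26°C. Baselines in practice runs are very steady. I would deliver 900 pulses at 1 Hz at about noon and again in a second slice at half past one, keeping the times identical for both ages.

Matching rest times is standard, but it could give you a temporary age deficit. LTD takes hours after slicing to develop fully, and aged tissue takes longer, even with steady baselines. Around four hours, expect half the adult LTD or less, with little difference by six.

Hold your slices at 28–30°C and start trains between 14:00 and 16:00, five to seven hours after dissection, balancing times across ages. Evidence for this window comes from one laboratory, so first plot pilot LTD against time since dissection and confirm that both ages have plateaued.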